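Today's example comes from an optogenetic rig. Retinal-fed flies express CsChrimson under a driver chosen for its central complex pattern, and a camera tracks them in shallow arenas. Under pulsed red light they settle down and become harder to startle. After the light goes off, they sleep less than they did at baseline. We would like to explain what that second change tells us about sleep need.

Red light reaches the ventral nerve cord as well as the brain, and many so-called brain drivers express in both. So the sleep during illumination and the wakefulness afterwards may depend on different cells. Your camera and startle test help establish that the flies slept, but neither tells you which neurons did what.

Before you say "homeostasis", repeat the experiment with and without tsh-Gal80, which represses Gal4 in the cord. Give matching parental controls the same retinal and light. Image a reporter at identical settings to confirm that the cord goes dark while your target stays bright.

Now score illumination and recovery separately. Take the experimental change from baseline, subtract the control change, and test whether Gal80 alters each answer.

Suppose the flies sleep just as much but the later wakefulness disappears. Then that wakefulness needed tsh-expressing cells, probably in the cord, and you should not call it rebound. If both phases remain, homeostasis is still only possible. The supporting evidence is limited and comes from heat activation, so treat this as a hypothesis for your rig.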